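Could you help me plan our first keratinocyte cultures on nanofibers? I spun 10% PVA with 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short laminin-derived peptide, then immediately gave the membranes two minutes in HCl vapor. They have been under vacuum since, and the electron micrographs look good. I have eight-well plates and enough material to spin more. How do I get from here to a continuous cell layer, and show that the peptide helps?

Keep those membranes dry until you have sodium hydroxide ready, because it must be their first soak. Curing has stabilized the fibers but has left the peptide free to escape. If you wash out the acid with water, buffer or medium, the membranes will look fine while losing essentially all their advantage over plain PVA. Extra peptide or a soak in 1 M HCl will not fix that.

1. Immerse the dry membranes directly in 1 M NaOH for 12 hours at room temperature. It is corrosive, so protect your skin and eyes. Fiber diameter and pore size should be preserved.
2. Wash in culture medium until the pH stays at that of fresh medium.
3. Mount the membranes and expose them to ultraviolet light for 12 hours.
4. Soak them in medium for 6 hours at 37 °C.
5. Seed 30,000 to 100,000 cells in 500 µL per well.

Take peptide-free membranes through the same steps, since alkali itself can change adhesion. A few hours after seeding, shake at 50 rpm for 10 minutes and count attached and floating cells. Without shaking, most cells cling weakly even to plain PVA, and proliferation will tell you little. Soluble peptide at 100 µg/mL should reduce attachment, while a scrambled version should not. Look for layers instead of clumps over one to two days, and choose your final loading from a concentration series.

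To confirm retention, spin a fluorescent peptide batch and compare 24-hour soaks in water and NaOH, measuring both liquid and membrane. Little should escape from the treated pieces during another day in water. Use pH-matched standards and a dye-only alkali control.

Test membrane extracts for cytotoxicity, and put any aldehyde quench after the NaOH. These conditions are not a proven optimum, and neither covalent attachment nor retention over weeks has been shown, so extend the fluorescence check if your cultures will run long.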